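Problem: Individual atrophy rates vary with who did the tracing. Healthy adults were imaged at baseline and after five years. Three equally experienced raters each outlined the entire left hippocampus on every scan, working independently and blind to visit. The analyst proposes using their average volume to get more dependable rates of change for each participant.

Averaging can disappoint when it combines different regions, as mean cortical thickness does. Each region has its own true rate, so real slope variance shrinks along with error, leaving reliability near that of a typical region.

Here, all three raters measured the same structure, so averaging preserves its true change. Go ahead. Average the three volumes at each visit, then calculate annual percentage change. The variance from independent tracing errors falls to about a third, although error belonging to the scan itself remains.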